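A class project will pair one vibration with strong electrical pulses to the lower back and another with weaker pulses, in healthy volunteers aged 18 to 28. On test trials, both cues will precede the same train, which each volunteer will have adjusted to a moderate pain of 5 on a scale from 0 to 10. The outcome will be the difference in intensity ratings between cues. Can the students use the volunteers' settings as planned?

**1. The test train is moderately painful. Why does that matter?**
It sits in the middle of the scale, and nothing depends on its hurting only half the time.

**2. When does self-adjustment cause trouble in such experiments?**
It does when a train set just below threshold must divide yes-or-no answers evenly. About three quarters come back painful.

**3. Should these students change anything?**
No. A small rise shared by both cues, whatever its source, cancels in the difference and leaves room on the scale. They should use the settings and compare ratings as planned.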